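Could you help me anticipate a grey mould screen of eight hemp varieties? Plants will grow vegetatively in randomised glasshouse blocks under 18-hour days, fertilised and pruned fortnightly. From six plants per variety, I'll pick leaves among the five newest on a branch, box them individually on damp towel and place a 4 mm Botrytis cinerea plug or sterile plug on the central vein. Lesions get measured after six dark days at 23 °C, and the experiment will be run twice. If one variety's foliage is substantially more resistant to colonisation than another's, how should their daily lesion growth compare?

The more resistant variety should show slower daily lesion growth and therefore smaller lesions on day six. Leaves given sterile plugs should show little or no necrosis.

A plug supplies established mycelium with its own food base, so lesion size largely reflects how well the leaf restricts invasion and spread, which is the resistance you describe. Six days detached in darkness will start some senescence, which favours Botrytis, but to erase a substantial difference it would have to weaken the resistant variety much more than the other. That is unlikely with young leaves of similar age, grown in randomised blocks and kept moist under identical conditions. Lesions may expand faster than on intact plants, but the order should hold.

Subtract the 4 mm plug from the lesion diameter and divide by six to get average growth in millimetres per day, including the initial lag. Compare varieties with the plant as the replicate, accounting for block and run. Absolute rates may shift between runs, but the resistant variety should be slower in both.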